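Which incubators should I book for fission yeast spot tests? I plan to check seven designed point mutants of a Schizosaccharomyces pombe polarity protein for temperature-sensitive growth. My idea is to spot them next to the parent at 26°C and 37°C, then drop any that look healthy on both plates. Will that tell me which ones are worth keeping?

Book 30°C and 35°C as well. In budding yeast, certain plasmid-borne, full-length boi1 alleles allow growth at 26°C and 37°C but fail at 35°C, so your rule would throw them away. Whether your fission yeast protein can behave that way is an open question, but two healthy plates don't establish what happens between them. As a starting point, spot dilutions beside the parent at all four temperatures and score once the parent has grown up. Keep any mutant that grows at 26°C and fails at any warmer temperature the parent tolerates.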